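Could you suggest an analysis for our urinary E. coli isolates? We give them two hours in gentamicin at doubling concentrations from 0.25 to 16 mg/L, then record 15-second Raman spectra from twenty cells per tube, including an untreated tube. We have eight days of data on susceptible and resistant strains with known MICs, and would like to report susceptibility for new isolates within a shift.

Keep those twenty spectra separate. Close to the MIC, gentamicin can raise nucleic-acid bands and lower protein bands in some cells, reverse that pattern in others, and leave many unchanged. Pooling hides the response and favours false resistance, while a linear model can catch only one tail.

1. Correct backgrounds and normalise over 650–1750 cm⁻¹. From every spectrum, including untreated ones, take away that isolate's untreated mean for the day.

2. Build a training set from susceptible strains, with untreated cells as "no effect" and inhibitory doses as "effect", even where cells look normal. Save resistant strains and lower doses for testing.

3. Fit a radial-kernel support vector machine to the full differences, tuning within training folds.

4. Let each new treated cell vote. Report susceptible when "effect" wins at the susceptible breakpoint, and resistant when "no effect" wins at the resistant breakpoint. Votes may waver just under the MIC.

Few strains have been examined this way, and the gain over averaging is unmeasured. Run both analyses with whole days and strains held out, and check that resistant strains vote "no effect" below their MICs.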